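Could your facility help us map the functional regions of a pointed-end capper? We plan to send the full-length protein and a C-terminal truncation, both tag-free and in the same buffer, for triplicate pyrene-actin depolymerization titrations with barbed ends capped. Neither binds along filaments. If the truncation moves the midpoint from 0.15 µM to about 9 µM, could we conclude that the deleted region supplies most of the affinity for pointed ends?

We can run those, but your conclusion would turn the dose needed for one activity into a statement about binding. Something that sits on the end of a polymer may bar arrivals without doing much to restrain departures. A test of departures alone can then make it seem barely bound.

Your truncation might have lost its ability to retain terminal subunits while still blocking incoming monomers at nanomolar concentrations. You would then underrate what remains of the protein, and perhaps assign the binding site to the wrong region. Excluding side binding doesn't remove that ambiguity.

For your construct this is only a suspicion. However, one family of small cappers needs around 100 to 250 times more protein to slow loss than to block addition, and nobody has established why. Such a protein can look 60-fold weaker than tropomodulin and yet equal or surpass it in elongation.

Please send enough for growth titrations of both constructs too. We would preincubate each with 0.8 µM F-actin seeds carrying 8 nM capping protein, add 2 µM actin at 8% label, and measure initial slopes, starting at a few nanomolar and climbing until the midpoint is bracketed. If only the depolymerization midpoint shifts, report that the region helps prevent subunit loss. If both shift, weaker binding becomes plausible, though confirming it would take a direct binding measurement.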